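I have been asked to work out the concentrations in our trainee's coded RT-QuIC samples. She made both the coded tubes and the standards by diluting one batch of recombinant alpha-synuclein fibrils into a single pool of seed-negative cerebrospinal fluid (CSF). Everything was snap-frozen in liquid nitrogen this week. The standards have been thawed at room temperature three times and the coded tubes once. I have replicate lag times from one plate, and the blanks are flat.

Do the extra thaws matter? They would worry me with fibrils diluted in water, where freezing can shorten lags, most of all in weak standards. These were diluted in CSF, where a few cycles make no obvious difference. A single pool also means that any speeding or slowing by the fluid is shared, with no donor differences to consider.

I can calibrate as usual. I will fit lag = a − b × log10(concentration) across the straight stretch, then calculate 10^((a − lag)/b) for each coded tube within that range, without correction.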